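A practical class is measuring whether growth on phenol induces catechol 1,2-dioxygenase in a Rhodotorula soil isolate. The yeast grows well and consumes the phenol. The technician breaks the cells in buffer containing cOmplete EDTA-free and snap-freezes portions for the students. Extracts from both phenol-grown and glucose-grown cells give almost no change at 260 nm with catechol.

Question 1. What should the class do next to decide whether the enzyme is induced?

Repeat both cultures and assay fresh, unfrozen extracts made without protease inhibitor cocktail or EDTA. The cocktail can eliminate nearly all activity of a yeast catechol dioxygenase, and freezing can also inactivate it. The flat traces could therefore conceal strong induction.

Question 2. How should the new extracts be measured?

Lyse cold and promptly follow 260 nm with about 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C, including a blank and an active control. Multiply the blank-corrected change per minute by assay volume, then divide by (16.8 × path length in cm × extract volume) to obtain U/mL. Compare the cultures per milligram of protein.

Question 3. What would show that the cocktail interferes?

The students should divide a fresh phenol-grown pellet and lyse it with and without cocktail. They should then dose some cocktail-free extract, matching the technician's concentration and timing. Interference is confirmed if activity appears on omission and declines on dosing. This check matters because the hazard is known from only one enzyme.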